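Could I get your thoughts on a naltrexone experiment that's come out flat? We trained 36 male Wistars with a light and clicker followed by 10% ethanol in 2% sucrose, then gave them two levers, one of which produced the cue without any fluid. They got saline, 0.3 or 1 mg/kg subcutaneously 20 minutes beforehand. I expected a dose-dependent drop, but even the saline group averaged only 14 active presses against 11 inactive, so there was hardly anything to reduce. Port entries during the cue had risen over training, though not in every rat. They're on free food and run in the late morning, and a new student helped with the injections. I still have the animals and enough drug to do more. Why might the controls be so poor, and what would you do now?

Most likely the cue never gained much value, because free-fed Wistars often drink little of this solution, especially in the light phase. With controls at the floor, you haven't really tested naltrexone yet. I would check these in order:

- Conditioning may have been weak. Look for leftover fluid, calculate intake in g/kg, and see whether saline rats with higher cue minus pre-cue entries preferred the active lever.
- The test may be insensitive, particularly if good learners also failed. With ethanol cues, preference may appear only in later sessions, and only in rats that approach the cue itself. This may not hold in your setup, so check with about four daily saline tests. Nose pokes are acquired more readily than presses, and five-minute bins may reveal an early preference.
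- Injection stress may have suppressed responding. Compare conditioning sessions with and without saline, watch the student's technique, and habituate the rats over three days.

Hold the drug for now. If intake was low or the repeat tests stay flat, give three to four weeks of intermittent home-cage 15 to 20% ethanol, then 10 to 12 more conditioning sessions, ideally in the dark phase. Run up to four daily saline probes with each active poke producing a three-second cue.

If a clear preference appears, give all three treatments in a Latin square, with reconditioning between tests and inclusion criteria fixed beforehand. If it doesn't, test naltrexone on cue-evoked port entries, which measures conditioned seeking instead. I'd resist adding sucrose, since naltrexone also reduces responding for sweet rewards.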